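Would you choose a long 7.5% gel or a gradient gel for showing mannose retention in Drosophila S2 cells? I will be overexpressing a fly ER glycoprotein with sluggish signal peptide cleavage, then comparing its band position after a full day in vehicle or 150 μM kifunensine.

Use whichever resolves your protein better, since neither identifies mannose. Mannose is the first expectation, but overexpressed EDEM1 in human cells can, for unknown reasons, stay shifted without its N-glycans after similar dosing. Check that risk in your fly cells.

Run both denatured lysates with and without PNGase F on one gel, keeping the digests adjacent and target amounts similar. If a gap remains, repeat with more enzyme. Credit N-glycans if the digested bands align, and report an additional contributor if complete digestion leaves them separated.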